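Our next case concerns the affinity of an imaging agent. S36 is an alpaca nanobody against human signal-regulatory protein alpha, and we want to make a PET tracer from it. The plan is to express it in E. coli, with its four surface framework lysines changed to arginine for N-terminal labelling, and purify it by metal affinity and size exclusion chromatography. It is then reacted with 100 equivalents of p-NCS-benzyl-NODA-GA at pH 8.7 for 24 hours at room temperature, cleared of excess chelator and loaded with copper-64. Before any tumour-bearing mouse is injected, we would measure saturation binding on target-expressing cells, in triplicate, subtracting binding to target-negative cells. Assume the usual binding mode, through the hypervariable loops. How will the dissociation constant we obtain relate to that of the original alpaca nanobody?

Starting at expression, your four substitutions could disturb folding, but they preserve charge and sit on the framework surface, away from the binding loops. A substantial affinity loss would require a disrupted contact or fold, which is unlikely, and size exclusion leaves aggregates behind.

At conjugation, the chelator goes mainly to the N-terminus, assuming no lysines remain in the loops or tags. That end lies near the loops, but a small chelator would have to clash directly with the target to matter much. Any unconjugated nanobody travels onward and competes with the tracer. If both bind similarly and you use total nanobody concentration, that leaves the fitted constant unchanged.

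During copper loading, the label could go astray if the N-terminal thiourea underwent Edman-type cleavage. That is favoured by strong acid or prolonged heating, so brief, mildly acidic loading should lose little. Released label would not bind SIRPα, and a small loss would mainly lower the plateau, with background removed by your target-negative cells.

You should obtain a dissociation constant close to that of the original S36 measured on the same cells, roughly within two- to threefold, because the binding loops come through the process essentially unchanged.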